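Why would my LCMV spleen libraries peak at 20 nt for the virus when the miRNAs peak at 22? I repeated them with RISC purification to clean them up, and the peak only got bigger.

Most likely these are LCMV mRNA 5′ ends: one untemplated G plus 19 nucleotides matching a segment terminus. They appear largely Dicer-independent, and RISC purification can enrich them, although that doesn't prove Argonaute loading. Your 22-nt miRNAs argue against a general trimming error. I'd check three explanations in order.

1. These terminal fragments may dominate. Remap with soft clipping, counting clipped bases in read length, since perfect matching can discard them. Collapse identical reads and inspect the top twenty for the extra G at either end of both segments (a trailing C in reverse-strand records). Also check for intergenic hairpin reads, and use uninfected spleen to expose host reads assigned to the virus.

2. Argonaute may hold shortened guides. These should share 5′ ends with 22-nt reads and often carry untemplated U or A tails. Opposite-strand partners with two-nucleotide overhangs among the longer reads would support a Dicer origin.

3. Another protein, possibly viral nucleoprotein, may protect fragments that copurify. Column methods such as TraPR separate by charge, so other complexes can come through. Reads that track viral RNA abundance without a 5′ U or A preference would fit this.

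Do the sequence checks first, since they cost nothing. Count 21–23-nt reads with and without the extra-G species, which can inflate siRNA estimates but may include some Dicer products. Don't mask the termini, where likely siRNAs also concentrate.

The deciding experiment for loading is a pan-Argonaute immunoprecipitation with an IgG control. Include uninfected lysate mixed with RNA extracted from infected spleen to test for binding after lysis. Even if they are loaded, I'd call them 20-nt viral small RNAs rather than siRNAs.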